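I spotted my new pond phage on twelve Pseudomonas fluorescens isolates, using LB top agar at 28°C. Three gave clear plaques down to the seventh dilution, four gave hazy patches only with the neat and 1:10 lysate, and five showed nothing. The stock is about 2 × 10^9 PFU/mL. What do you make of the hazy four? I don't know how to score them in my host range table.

I'd score them as "clearing at high titre, no plaques" and count only the three as confirmed hosts. Haze that disappears without resolving into plaques usually means killing without productive infection, through lysis from without or abortive infection. Bacteriocins carried over from your propagation strain can look the same.

To settle it, plate 100 µL of the neat, 1:10 and 1:100 lysate in full overlays of each isolate. If plaques appear and propagate on that isolate, score it as a low-efficiency host and report its efficiency of plating (its titre divided by the titre on your usual host). Otherwise, keep the intermediate score and footnote the detection limit and medium. Some hosts display too little receptor in LB to give plaques. That may not apply to yours, but if an isolate matters, check by growing and spotting it on minimal medium.

Alongside, spot filtrate from an uninfected culture of the propagation strain. Haze there points to a bacteriocin or resident prophage.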